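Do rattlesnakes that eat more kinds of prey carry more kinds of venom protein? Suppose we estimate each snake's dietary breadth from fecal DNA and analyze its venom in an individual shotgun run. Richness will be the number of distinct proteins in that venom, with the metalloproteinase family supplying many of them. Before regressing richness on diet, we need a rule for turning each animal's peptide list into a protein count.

Write observed signal as protein contribution plus background. For at least one venom metalloproteinase, background includes "unique" peptides even without the gene. A two-peptide threshold can therefore inflate richness. An abundant protein adds much higher counts and nearly fills its unshared, detectable sequence. Hence compare the same peptides' abundance and coverage across snakes: patchy traces imply probable absence, or very low expression. Mixed tandem mass tag batches share identifications, leaving intensity against same-batch negatives, independently confirmed. For our individual runs, count only proteins clearly exceeding a known negative.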